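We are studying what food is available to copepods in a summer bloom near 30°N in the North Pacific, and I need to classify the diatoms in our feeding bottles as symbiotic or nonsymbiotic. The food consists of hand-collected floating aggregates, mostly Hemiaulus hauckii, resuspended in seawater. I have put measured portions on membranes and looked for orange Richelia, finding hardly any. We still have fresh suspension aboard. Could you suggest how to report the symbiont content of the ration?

Score the fresh suspension by lightly crushing living diatoms on glass, and use your membranes for the host concentration. H. hauckii from these waters can harbour Richelia that fluoresces red, blends with the chloroplasts and is masked by the membrane. A ration that looks nonsymbiotic could consist almost entirely of symbiotic cells.

Do this today, as preserved material may not serve. Take cells from many chains, count them in a seawater mount, and press the coverslip enough to tease out their contents. View them under epifluorescence with the red emission unblocked. A filament bearing a terminal heterocyst counts in either colour. Withhold a negative verdict until the contents have separated, and log doubtful cells apart.

Report the symbiotic fraction as positives over readable hosts. For heterocysts offered per bottle, multiply hosts per litre by that fraction, by average heterocysts per positive host, and by the litres of suspension added.

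The evidence comes from regional field observations and may not carry over to every aggregate, so compare membrane, intact and crushed preparations of your own material.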